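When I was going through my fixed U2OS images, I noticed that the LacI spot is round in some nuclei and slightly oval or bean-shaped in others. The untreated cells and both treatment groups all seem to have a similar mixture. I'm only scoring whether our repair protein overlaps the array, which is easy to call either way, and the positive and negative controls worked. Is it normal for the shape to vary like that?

Yes, that's normal. A lacO array is a long stretch of chromatin that can fold in different ways, and you are seeing it from a different angle in each nucleus, so round, oval and bean-shaped spots are all expected. Compaction also varies between cells, and after replication two unresolved sister arrays can look like one elongated spot.

With a similar mixture in every group, working controls and overlap that is easy to call, there is nothing to fix. Carry on scoring as you are, include all the shapes, and use the actual LacI outline as the boundary of the array.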